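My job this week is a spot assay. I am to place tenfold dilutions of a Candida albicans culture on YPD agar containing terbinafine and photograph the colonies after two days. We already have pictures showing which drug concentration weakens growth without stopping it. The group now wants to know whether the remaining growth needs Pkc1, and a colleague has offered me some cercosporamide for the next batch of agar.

Growth on a two-compound plate reflects any interference between the compounds as well as their effects on the cell. Cercosporamide can fail with terbinafine, and reportedly shields hypersensitive mutants, despite enhancing other ergosterol inhibitors. Healthy spots therefore could not rule out Pkc1. I will use staurosporine at a dose that barely affects growth, pouring solvent, inhibitor, terbinafine and combination plates. The evidence is limited, so I will check compatibility on agar by looking for rescue of a hypersensitive strain. Extra growth loss on the combination would implicate Pkc1, pending genetic confirmation, since staurosporine also hits other kinases.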